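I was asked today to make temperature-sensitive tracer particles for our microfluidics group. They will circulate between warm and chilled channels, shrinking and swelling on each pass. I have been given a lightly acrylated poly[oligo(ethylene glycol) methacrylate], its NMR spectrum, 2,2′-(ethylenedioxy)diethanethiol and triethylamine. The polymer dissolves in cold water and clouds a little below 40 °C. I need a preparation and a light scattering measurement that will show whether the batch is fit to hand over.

Most people would stir everything into cold water and heat it, and that was my first thought too. But I could get beautifully small aggregates that dissolve in the first chilled channel. The likely reason is that the chains collapse without taking much dithiol or amine with them. I would not rely on dithiol diffusing in afterward either. I want the reagents caught as the particles form, so all three ingredients must enter hot water together from tetrahydrofuran (THF).

First I will get the acrylate content from the spectrum. For one thiol per acrylate, moles of dithiol = 0.5 × grams of polymer × moles of acrylate per gram.

I will preheat 30 mL of deionized water to 70 °C. Saline is out, since physiological salt can make the particles several times larger. Next I will dissolve 5 mg of polymer in 10 mL of THF, add the dithiol from a 1 mg/mL THF stock, and finish with catalytic triethylamine. To limit early reaction, I will start dripping this into the water immediately, stirring hard. THF boils at 66 °C, so the flask stays vented in the hood. It then gets two hours at 70 °C, with the solvent evaporating over roughly the first hour.

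My acceptance test is size and scattering intensity measured hot, cold and hot again. Reversible swelling passes. A signal that falls to near background in the cold fails, in which case I will recheck the acrylate content and vary the dithiol and catalyst amounts. I will also request cryogenic electron microscopy, since an apparent particle may be a cluster of smaller ones.

Support for this route comes from a single copolymer, and the location of the reagents is inferred. I will treat these amounts as starting points until my own batch survives cooling.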